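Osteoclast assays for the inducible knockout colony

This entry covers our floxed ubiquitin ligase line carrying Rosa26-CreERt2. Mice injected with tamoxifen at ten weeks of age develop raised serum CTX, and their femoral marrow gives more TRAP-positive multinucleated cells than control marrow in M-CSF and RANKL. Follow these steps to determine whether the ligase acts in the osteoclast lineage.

1. Harvest uninjected Cre-positive and Cre-negative littermates, because conditioning inside a knockout mouse can produce the entire culture phenotype.
2. Split each macrophage preparation between vehicle and 4-hydroxytamoxifen (300 nM, 72 hours), so both halves share one history.
3. Confirm ligase loss before adding RANKL, since failed deletion mimics no effect.
4. Calculate treated minus vehicle counts, then subtract the Cre-negative difference from the Cre-positive difference to remove drug effects.
5. Claim an intrinsic role only if the increase reappears. Marrow from injected mice shows only greater osteoclast-forming capacity.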